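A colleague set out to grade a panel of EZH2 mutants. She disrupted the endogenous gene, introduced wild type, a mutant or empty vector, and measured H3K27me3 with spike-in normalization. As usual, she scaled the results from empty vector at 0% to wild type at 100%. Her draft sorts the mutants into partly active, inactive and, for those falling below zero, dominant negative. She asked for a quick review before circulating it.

The H3K27me3 in these samples comes from two enzymes, EZH2 and its paralog EZH1, which use the same PRC2 partners. Removing EZH2 can raise EZH1 protein, and restoring EZH2 lowers it whether or not the restored protein works. Her empty-vector cells may therefore have a compensating background that is missing from the rescued cells.

That would depress her mutant scores. Weak enzymes could look inactive, and ordinary inactive ones would turn negative without any special dominant-negative property. The appropriate zero is a rescue with catalytically dead EZH2, and she should repeat the experiment as follows.

1. Make an active-site mutant that spares the binding surfaces, such as Y731F, after confirming isoform numbering.
2. Prepare dead, wild-type, mutant, empty-vector and control-guide arms side by side in bulk cells.
3. Sort on a linked fluorescent marker for equal expression near the endogenous level. A workable schedule is to deliver guide and rescue together, sort on day 7 and harvest on day 14.
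4. Verify expression by western blot and assembly by co-immunoprecipitation, including for the dead protein. Blot EZH1 in all arms.
5. Check that rescued arms have similar EZH1 and that wild type resembles the control guide.
6. Take S as spike-in-normalized signal over one fixed set of targets, and compute 100 × (S_mutant − S_dead)/(S_WT − S_dead) within each independent replicate.
7. Show empty vector as its own point on that scale.

Unstable or non-assembling mutants should be flagged and compared with empty vector, because persistent EZH1 can imitate partial activity. Nor does a zero establish a broken active site, as faulty nucleosome contact can look the same.

Evidence for the baseline gap is narrow, and EZH1's role rests on correlation. Step 7 will show whether her cells have a gap at all. Her broad calls of defectiveness are more likely to survive than her percentages.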